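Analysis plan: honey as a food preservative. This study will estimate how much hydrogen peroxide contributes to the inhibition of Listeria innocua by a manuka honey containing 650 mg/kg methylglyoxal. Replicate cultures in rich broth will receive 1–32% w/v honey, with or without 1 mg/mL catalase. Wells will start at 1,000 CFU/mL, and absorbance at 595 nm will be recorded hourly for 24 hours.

The endpoint will be time to 10% of maximal absorbance, analysed at doses that slow the onset of growth without abolishing it.

With common laboratory bacteria in rich broth, 1 mg/mL catalase usually relieves part of the delay imposed by reagent methylglyoxal (MGO). Attributing the whole enzyme effect to peroxide could thus inflate the estimate. We will check for this rescue in L. innocua by testing 6.5 mg/L MGO per 1% honey, with and without catalase. Untreated, sugar-only and catalase-only controls will be included, but cannot detect it.

At each dose, we will calculate the hours catalase saves in honey (A) and in matched MGO (B). Where B exceeds replicate variation, peroxide's contribution will be given as the range from max(0, A − B) to A. Otherwise, no subtraction will be made.

This correction is provisional. It has not been validated, and presumes that delays add and that reagent MGO represents MGO in honey, where the rescue itself is unconfirmed. All results tables will show B beside A and label A as an upper estimate.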